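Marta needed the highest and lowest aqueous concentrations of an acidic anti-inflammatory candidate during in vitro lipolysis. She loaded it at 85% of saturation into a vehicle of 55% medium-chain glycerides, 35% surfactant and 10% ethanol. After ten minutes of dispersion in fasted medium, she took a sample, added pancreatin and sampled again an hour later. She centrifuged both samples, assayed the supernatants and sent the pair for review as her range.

Repeat the run with a sample about 5 minutes into digestion, and stop its lipase at once. In formulations like Marta's, drug can drop into a temporary dense oil and some precipitate, then partly come back. Her one-hour value may therefore sit well above the true low. Her pre-enzyme sample is the right choice for the high, because finely dispersed droplets remain in the supernatant with their drug. Since this pattern rests on limited evidence, she should check neighbouring times once and confirm that the early sample assays well below the first.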